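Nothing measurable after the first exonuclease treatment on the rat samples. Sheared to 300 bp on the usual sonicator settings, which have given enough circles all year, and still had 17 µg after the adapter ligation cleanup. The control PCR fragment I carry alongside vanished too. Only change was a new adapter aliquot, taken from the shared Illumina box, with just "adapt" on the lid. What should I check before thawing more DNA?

Check the adapter first, because you probably picked up an Illumina one. A Y adapter leaves the ends open to the exonucleases, whereas the CIRCLE-seq hairpin seals them. That would explain losing the control too, and the 17 µg only shows that DNA survived the cleanup.

Ask who filled the tube, then test it on your PCR fragment. Split one A-tailed batch and ligate with the suspect aliquot, verified CIRCLE-seq adapter or no adapter. Treat with exonucleases, clean up and compare by Qubit. If only the verified adapter protects, you have your answer. The right oligo could also fail if degraded or poorly folded, so prepare your comparison from the original stock, heating to 95 °C for five minutes and cooling slowly.

If neither adapter protects, replace the ligase and buffer, then the A-tailing reagents. Try fresh exonucleases last, in case of endonuclease contamination. Don't use the mystery tube even if it passes, since the NEBNext Illumina adapter is also a hairpin but won't give the ends needed for circularization.

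The digested samples are gone, and anything already carrying the wrong adapter isn't worth rescuing. Once the control survives, restart from leftover sheared DNA if you have any, and keep labeled adapter aliquots in your own box.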